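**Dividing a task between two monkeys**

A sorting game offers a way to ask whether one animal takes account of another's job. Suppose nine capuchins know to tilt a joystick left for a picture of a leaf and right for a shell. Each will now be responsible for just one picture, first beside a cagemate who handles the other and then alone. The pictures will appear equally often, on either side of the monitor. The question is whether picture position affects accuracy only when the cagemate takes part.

Capuchins with only two-choice training move the joystick on nearly every solo trial, whichever picture appears. They therefore score 50% on compatible and incompatible trials alike, and the solo effect is zero by arithmetic. Once taught to withhold, they show a compatibility effect with no partner present.

Laboratories differ in their results, so begin by tabulating each monkey's absolute solo accuracy and its response rates to its own picture (go) and the other (no-go). A clear excess of go responses lets you estimate the solo effect directly. With this training history, expect both rates near 100%, and proceed as follows.

Give 20 forced trials with central pictures, 10 of each, then 40-trial blocks. Correct responses and correct withholding earn one 45 mg pellet, and errors bring a 5 s timeout. Lengthen the response window stepwise from 1 s to 5 s, advancing after two consecutive blocks at 80% or better. Retest with lateral pictures, and base the comparison with the cagemate condition on monkeys that withhold selectively in that retest.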